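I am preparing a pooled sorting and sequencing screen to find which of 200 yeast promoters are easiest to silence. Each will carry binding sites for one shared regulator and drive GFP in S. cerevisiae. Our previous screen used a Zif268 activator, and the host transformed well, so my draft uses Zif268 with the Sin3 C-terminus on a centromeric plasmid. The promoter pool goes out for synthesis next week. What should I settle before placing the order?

Most people would reuse the proven zinc finger and trust modest expression to keep it harmless. That could leave you with an expensive pool and no host to put it in. Zif268 carrying Sin3's C-terminus or Tup1 can block the formation of usable colonies even under those conditions. Its short recognition site probably brings repression to essential genes, a hazard your activator screen never tested.

Order the pool with four tet operators per promoter instead. Make the regulator from TetR, an SV40 nuclear localisation linker and Tup1, expressed from the HAC1 promoter. TetR recognises a far rarer site and supports normal growth with either domain, though Tup1 silences much more strongly.

Support for this is qualitative and sparse, so pilot it now in your screening host with one operator-bearing TEF1 reporter. Look for colonies within three days, mostly dark cells and full recovery in 50 µM tetracycline. When you sort, include the same pool without repressor as the baseline, and allow for a small bright fraction that may reflect plasmid loss.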